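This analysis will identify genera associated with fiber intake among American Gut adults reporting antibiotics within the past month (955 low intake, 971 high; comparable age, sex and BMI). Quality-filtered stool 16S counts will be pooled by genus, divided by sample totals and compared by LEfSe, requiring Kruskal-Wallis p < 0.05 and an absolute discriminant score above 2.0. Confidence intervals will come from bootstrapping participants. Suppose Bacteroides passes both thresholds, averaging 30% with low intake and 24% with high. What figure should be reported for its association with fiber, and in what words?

Because proportions sum to one, Bacteroides could fall simply because other genera rise. Going from 30% to 24% with Bacteroides unchanged would take a 25% larger total community, which is biologically possible. That limits claims about cell numbers, but the difference in its share remains real, and relative abundance is what you are reporting.

A technical version of this concern is that American Gut samples travel unrefrigerated, allowing organisms such as Enterobacteriaceae to bloom. Similar blooms in both groups would shrink both percentages without changing their ratio. To create your whole difference, blooms would have to take up roughly an extra fifth of the reads in the high-intake group. There is little reason for shipping to track diet that strongly, and removing known bloom sequences is an easy check.

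I would report the difference in means, keeping the LEfSe score as a selection criterion: "Among adults reporting antibiotics within the past month, mean Bacteroides relative abundance was 6 percentage points lower with high than with low fiber intake (24% versus 30%, a 20% relative difference)." Add your bootstrap 95% interval, and describe it as an association, without implying causation or fewer Bacteroides cells.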